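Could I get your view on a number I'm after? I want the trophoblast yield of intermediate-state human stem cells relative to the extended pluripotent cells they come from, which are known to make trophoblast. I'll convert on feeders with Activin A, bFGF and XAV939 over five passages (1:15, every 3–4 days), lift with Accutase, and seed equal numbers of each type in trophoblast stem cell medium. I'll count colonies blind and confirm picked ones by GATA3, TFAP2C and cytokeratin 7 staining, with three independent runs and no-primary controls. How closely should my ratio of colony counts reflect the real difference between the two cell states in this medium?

The thing I'd want to rule out is leftover extended pluripotent cells in the converted culture. Since they make trophoblast, they could supply colonies that you would credit to the intermediate state. But five splits at 1:15 amount to roughly a 760,000-fold dilution, so cells that simply sat there unconverted would be essentially gone. To matter, they would have to keep their original identity and match the growth of the other cells for 15 to 20 days, without their own maintenance factors and with XAV939 suppressing the Wnt signalling that their usual medium stimulates. That is unlikely enough that I wouldn't redesign anything around it.

The comparison itself is fair. Both types get the same dissociation, seeding number and medium, and the counting is blind. Any difference in how well they survive and establish colonies there is part of the yield you're asking about.

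That leaves mostly sampling error. With about 100 colonies of each type, counting noise alone puts roughly 14% uncertainty on the ratio, and variation between runs will add to it. Multiply each count by the fraction of picked colonies that stain positive, calculate the ratio within each run, and report all three with their geometric mean.

Your ratio should track the real difference in trophoblast colony yield well, closely enough to show a severalfold difference clearly, though probably not one of 20%.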